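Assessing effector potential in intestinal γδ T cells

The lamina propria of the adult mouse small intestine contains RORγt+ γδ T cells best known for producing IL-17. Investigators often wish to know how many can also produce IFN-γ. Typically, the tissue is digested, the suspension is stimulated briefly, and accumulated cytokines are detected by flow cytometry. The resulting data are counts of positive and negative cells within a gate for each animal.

Intracellular staining counts only those cells that respond to the stimulus supplied. In this population, PMA/ionomycin or anti-CD3 alone elicits hardly any IFN-γ, even from capable cells. Prior exposure to IL-23 reveals that capacity. IL-12, despite its reputation as an IFN-γ inducer, reveals less, with most of the deficit among cells that also make IL-17A. A plausible reason is that the cells gain Tbet while retaining their type 3 program, including the IL-23 receptor.

Work in complete medium at 37°C, using these final concentrations.

1. Set aside a test well, an unprimed stimulation control and a background control from every preparation.
2. Prime the test well with 40 ng/mL mouse IL-23 for 3 hours. Withhold transport inhibitors during this period.
3. Supply monensin (1 µL/mL GolgiStop) to every well, and 50 ng/mL PMA plus 750 ng/mL ionomycin to all except the background control. Continue for 3.5 hours.
4. Wash with cold PBS, apply viability and surface stains, then fix, permeabilize and stain for RORγt, IFN-γ and IL-17A.
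5. Within live RORγt+ γδ T cells, add the IFN-γ+IL-17A+ and IFN-γ+IL-17A− counts, divide by the gate total and multiply by 100. Subtract the background percentage.
6. Record the total, both subsets and the stimulus.

A successful assay shows distinct double producers after priming and negligible IFN-γ without it. IL-17A alone is no proof of successful priming. When IFN-γ is missing, verify IL-23 activity and Tbet expression. Tbet-deficient cells provide a useful negative control.

The preference for IL-23 rests on limited steady-state evidence, so gauge its benefit with a paired well given 20 ng/mL IL-12 on the same schedule. These conditions are not established optima, and combinations containing IL-18 or IL-1β should be tested beside IL-23 before adoption. Do not assume the procedure extends to lymph node RORγt+ γδ cells, which largely lack Tbet, or to RORγt− cells, infected tissue or human samples.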